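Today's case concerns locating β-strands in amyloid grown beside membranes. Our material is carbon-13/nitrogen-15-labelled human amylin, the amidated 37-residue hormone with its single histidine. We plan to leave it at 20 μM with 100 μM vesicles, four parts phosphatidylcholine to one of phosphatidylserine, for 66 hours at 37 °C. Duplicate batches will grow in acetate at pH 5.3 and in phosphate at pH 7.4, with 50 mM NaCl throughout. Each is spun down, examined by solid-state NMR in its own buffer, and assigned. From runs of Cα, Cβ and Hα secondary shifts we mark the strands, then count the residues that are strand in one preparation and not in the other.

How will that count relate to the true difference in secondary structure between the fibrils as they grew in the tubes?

Let's ask what could move a secondary shift without moving the backbone. We subtract a random-coil value from each measured shift, and call a strand where Cα runs low while Cβ and Hα run high. Since the samples are measured at different pH values, protonation alone could imitate a structural change.

So we list the groups that titrate between 5.3 and 7.4. Amylin has no aspartate or glutamate, and its C-terminus is amidated. The lysine, arginine and tyrosine side chains keep their charge states, and the cysteines form a disulfide. That leaves His18 and, partly, the N-terminal amine, which sits beside a disulfide loop that is unlikely to form a regular strand.

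Protonating histidine can move its Cα and Cβ shifts by roughly 1 to 2 ppm, enough to flip a marginal call at that residue. However, both carbons move in the same direction, so the effect partly cancels in their difference, and neighbouring residues move much less. Because we require runs across several residues, we might misplace a boundary or a break near His18, but we would not invent a whole strand. Using pH-appropriate random-coil values reduces even that error.

Could the fibrils change between the tube and the magnet? Each stays hydrated in its growth buffer, and mature amyloid cores generally withstand pelleting and spinning, so wholesale rearrangement is unlikely. We also assign each preparation separately, which avoids carrying peak identities between different folds. Any residue we cannot assign should simply remain unclassified.

Our count should therefore track the true difference in strand content and position between the dominant fibril forms as they grew, with a rough uncertainty of a residue or two at strand edges and around His18. A run of changed residues seen in both duplicates would be a real structural difference, whereas an isolated change at His18 would carry little weight.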